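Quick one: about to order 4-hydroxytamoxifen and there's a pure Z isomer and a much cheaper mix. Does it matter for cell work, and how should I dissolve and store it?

Buy the pure Z isomer for antiestrogen work or dose-response curves. It's the potent form, and the E isomer is much weaker, so a mix makes your effective dose less certain. If you're only switching on CreER or another ER fusion, the mix is usually fine, provided you allow for its stated Z content.

Dissolve it at 10 mM, or 3.9 mg/mL, in absolute ethanol, vortexing and warming briefly if needed. DMSO works too and evaporates less. Store small, tightly capped aliquots in the dark at minus 20 °C, and replace them every few months, since even pure Z isomerizes in solution, especially with light and heat. Check for crystals before use.

Typical final concentrations are 100 nM to 1 µM for either purpose, and above about 5 µM you risk off-target toxicity. Dilute freshly into warm medium, keep the solvent at or below 0.1% with a matched vehicle control, and refresh every two to three days.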